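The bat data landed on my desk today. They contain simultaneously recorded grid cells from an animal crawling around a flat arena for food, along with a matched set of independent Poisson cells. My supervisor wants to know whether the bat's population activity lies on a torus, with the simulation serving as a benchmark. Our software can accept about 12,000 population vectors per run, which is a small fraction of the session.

Above all, I must sample each dataset twice, taking the 12,000 movement vectors with the highest mean firing and another 12,000 by chance. My instinct was to use only the chance sample. In rats, though, that largely hides a real torus while sharpening a Poisson one, and high-activity selection reverses the advantage. I could end up denying that bats have a torus because of how I picked time points.

Next comes a rhythmic control, sampled both ways too. I will scale all simulated rates by a single rectified sum of cosines with unit mean. Its frequencies must come from the bat's own spike spectra, since I cannot assume rat theta. If there is no shared rhythm, the reversal may not occur. It has not been established in bats, so I am testing it.

I will hold dimensionality reduction and homology settings constant, redo the simulations and draws about 20 times, and ask whether two loops and one cavity persist together beyond shuffle levels. My supervisor will get every dataset's outcome under each selection, side by side.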